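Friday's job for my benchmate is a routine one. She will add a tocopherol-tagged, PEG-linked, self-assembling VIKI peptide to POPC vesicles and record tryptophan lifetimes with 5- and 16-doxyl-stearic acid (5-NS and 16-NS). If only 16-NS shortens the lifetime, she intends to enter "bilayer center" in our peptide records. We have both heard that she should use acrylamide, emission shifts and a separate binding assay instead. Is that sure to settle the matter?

It works for judging exposure and confirming binding, but it will not supply a depth. Her intended entry is unsafe regardless. In this system, 16-NS quenches and 5-NS does not while the tryptophan stays at least partly exposed to water.

The measurement that matters most uses acrylamide, which enters bilayers poorly. She should titrate it into 5 μM peptide with and without 0.5 mM POPC, running untagged peptide alongside. With excitation at 290 nm, she fits I0/I = 1 + Ksv[Q], where I0/I is unquenched over quenched intensity and [Q] is acrylamide concentration. Next she compares emission centers of mass for 10 μM peptide in 2 μM dodecyl maltoside, with and without 2 mM POPC. Both readouts average bound and free peptide.

For binding, she titrates peptide into di-8-ANEPPS-labeled vesicles, with solvent and free-tocopherol controls, following the 455/525 nm excitation ratio at 670 nm emission.

She should expect a largely retained Ksv, a red shift and a falling ratio. On those results, her entry should read "interacts with POPC, tryptophan at least partly exposed, depth unassigned."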